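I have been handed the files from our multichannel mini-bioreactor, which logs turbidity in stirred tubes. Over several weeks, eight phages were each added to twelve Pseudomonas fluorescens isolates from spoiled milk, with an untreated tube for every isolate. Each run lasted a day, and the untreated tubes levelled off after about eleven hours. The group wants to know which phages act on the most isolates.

My instinct is to compare areas until the controls plateau, but some phages lyse cultures only afterwards, so a broad one could look inactive. Using tubes doesn't remove that risk. I'll integrate every trace over 0–24 hours, divide by its isolate's control area, and count ratios below 0.8, provided control variation doesn't reach that far. Speed gets its own column: the first time the cumulative ratio drops under 0.8. Evidence for late lysis is limited to certain jumbo phages, so I'll also score at the plateau and inspect any calls that differ.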